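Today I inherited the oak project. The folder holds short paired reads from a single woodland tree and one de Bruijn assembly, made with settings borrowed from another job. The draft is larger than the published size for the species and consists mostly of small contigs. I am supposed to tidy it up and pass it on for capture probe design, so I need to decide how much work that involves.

Oaks outcross, so I may be looking at alleles assembled twice. Simply discarding small contigs would improve the total while leaving any lost sequence lost.

I'll get expected size, coverage and heterozygosity from read k-mers, then align the reads, deduplicate, and count SNPs per base. If this oversized draft falls short on both depth and heterozygosity, reads are probably dividing between allelic copies. Where both run high, I'll suspect merged paralogs. Since one small parameter change can matter, I'll try neighboring values and hand over a contiguous version that meets those expectations.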